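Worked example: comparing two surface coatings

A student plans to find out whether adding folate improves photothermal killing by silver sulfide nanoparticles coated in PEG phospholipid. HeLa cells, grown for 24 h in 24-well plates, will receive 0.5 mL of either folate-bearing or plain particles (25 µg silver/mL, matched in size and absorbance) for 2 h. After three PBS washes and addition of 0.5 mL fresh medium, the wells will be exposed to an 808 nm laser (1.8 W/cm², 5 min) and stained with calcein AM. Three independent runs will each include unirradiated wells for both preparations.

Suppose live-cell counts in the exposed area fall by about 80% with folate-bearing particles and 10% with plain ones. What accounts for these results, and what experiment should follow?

Any laser-killing assay assumes that the cells themselves tolerate the beam. The dose here is substantial, at 540 J/cm², so direct heating or light damage deserves consideration. However, HeLa cells are unpigmented and water absorbs weakly at 808 nm. More decisively, the plain-particle wells receive the same exposure and lose only 10% of their cells. The laser alone would have to kill most cells to explain the folate result, and that comparison limits its contribution to about 10%.

The method also relies on the absorber being inert in the dark, as gold usually is. A silver compound could instead release toxic ions, with greater uptake producing greater toxicity. Silver sulfide is extremely insoluble, however, so substantial release over a few hours is unlikely, and the unirradiated wells would reveal any dark toxicity from either preparation.

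A further assumption is that enough absorber remains to produce heat. Gold nanorods absorb much more strongly than silver sulfide, and washing leaves only a fraction of the 12.5 µg of silver added. Bulk warming may therefore be small, and calcein cannot distinguish thermal injury from photochemical damage near the particles. This limits claims about how the cells die, but either route depends on retained particles and leaves the coating comparison intact.

The likeliest explanation is that folate promotes binding and uptake through the folate receptors of HeLa cells, so more particles survive the washes and cause damage on irradiation, while the plain PEG-coated particles are mostly removed. The next experiment should repeat the comparison with and without excess free folate, roughly 1 mM, measuring cell-associated silver by ICP-MS in parallel wells. Both uptake and killing should fall towards the plain-particle values. A receptor-poor cell line would strengthen that test, while particle-free irradiated wells and temperature recording would help establish the contribution of heating.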